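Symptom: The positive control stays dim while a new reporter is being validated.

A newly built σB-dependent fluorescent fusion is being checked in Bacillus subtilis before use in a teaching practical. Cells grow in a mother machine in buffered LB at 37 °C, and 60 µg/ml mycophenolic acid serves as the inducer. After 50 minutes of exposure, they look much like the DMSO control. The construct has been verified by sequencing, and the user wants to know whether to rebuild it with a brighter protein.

Extend the recording before rebuilding anything. Even a working reporter needs roughly 190 minutes to get halfway up with this treatment, so dimness at 50 minutes is expected. Take an image every 10 minutes for 10 hours or more. Judge the construct where the baseline-subtracted mean holds above about 90% of its maximum, averaging four to six frames. For a quicker check, use 40 µM CCCP, which gives half-maximal signal in around 20 minutes, and image throughout because that response fades. These times come from one setup, so confirm them on yours.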